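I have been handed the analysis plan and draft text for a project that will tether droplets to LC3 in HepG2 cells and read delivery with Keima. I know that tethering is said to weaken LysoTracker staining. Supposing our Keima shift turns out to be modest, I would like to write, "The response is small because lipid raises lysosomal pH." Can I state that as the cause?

No, that sentence promotes a good inference to a fact. I can write without qualification that tethering dims LysoTracker in lipid-containing lysosomes in these cells, and that it drives triglyceride export requiring TRPML1 and SYT7. Reduced acidity is my leading explanation for a modest shift, but fewer arrivals or export could also leave less Keima in lysosomes.

What I most need is the share of delivered droplets that Keima detects. I will image it live with tagged LAMP1 and a neutral lipid stain, in tethered cells and nonbinding-adaptor controls, and score fully enclosed droplets against our cutoff. Failures are deliveries we overlooked. If they respond to a pH 4.5 clamp, their reporter works, though the clamp cannot establish location. Should failures be common, I will try enclosure counts first.

I also need cell and medium triglyceride, because no image counts what has left.

I will report an acidified fraction and, if the shift is modest, write, "Reduced lysosomal acidity probably limits the response, although lower delivery or export may contribute."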